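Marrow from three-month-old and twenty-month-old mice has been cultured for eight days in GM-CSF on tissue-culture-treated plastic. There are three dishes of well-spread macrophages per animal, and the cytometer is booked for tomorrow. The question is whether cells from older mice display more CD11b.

The cytometer sees only epitopes that survive detachment. In a simple model, signal S = S₀ × exp(−kt), where t is digestion time and k is the loss rate. Warming Accutase probably raises k for CD11b, and waiting for complete release raises t. Since k could differ with age, equal timing need not cancel the error.

Keep kt small by digesting for just ten minutes at room temperature. Transfer loose cells into cold medium with 10% serum, then gently scrape and add the many still attached. Evidence for this timing is modest, so confirm that staining matches a spare dish harvested with cold EDTA.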